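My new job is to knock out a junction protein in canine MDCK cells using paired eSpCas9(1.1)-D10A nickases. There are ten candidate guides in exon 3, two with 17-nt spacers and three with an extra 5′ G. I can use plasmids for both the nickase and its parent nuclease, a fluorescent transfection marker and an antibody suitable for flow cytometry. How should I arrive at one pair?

Ten single-guide nuclease tests would be quick. But I'd be selecting through an outcome that takes more steps than the one I need, and whatever stumbles on a spare step looks dead. Chick embryologists can overlook retinoic acid signalling in the tailbud this way: their standard indicator gene stays faint despite the signal, possibly because it requires particular receptors.

My spare step would be cutting the second strand. The nuclease uses both HNH and RuvC, and D10A only HNH. Whether for that reason or because a strong partner compensates, guides that cut badly in human cells can work well in nickase pairs, even with long or short spacers. I can only suspect the same in dog cells, but the error would be throwing away good guides.

So I'll screen pairs directly with the nickase, and neither length nor nuclease activity will disqualify anything. I'll list all opposite-strand, PAM-out combinations within about 100 bp, giving each guide several partners where possible. I'll run three independent transfections at constant total DNA, including single-guide and non-targeting controls, and divide background-subtracted knockout at day 10 by the transfected fraction at day 3. A guide goes only when all its pairs are clearly beaten.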